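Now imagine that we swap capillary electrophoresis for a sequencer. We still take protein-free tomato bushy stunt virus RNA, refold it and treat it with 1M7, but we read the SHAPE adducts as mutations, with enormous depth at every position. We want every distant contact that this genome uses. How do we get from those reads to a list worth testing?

The sequencer sees the same molecules, and some functional long-range pairings are scarcely formed in them. That is partly why the restrained fold and its suboptimals miss real contacts. More reads just sharpen the same average. So fold twice, once with the data and once without, with other settings matched and any distance allowed. Collect the distant helices from both top structures, which wins back only some of the losses. Leave the reactive ones in. Then break each helix, repair it from the opposite strand, and keep those whose repair restores function.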